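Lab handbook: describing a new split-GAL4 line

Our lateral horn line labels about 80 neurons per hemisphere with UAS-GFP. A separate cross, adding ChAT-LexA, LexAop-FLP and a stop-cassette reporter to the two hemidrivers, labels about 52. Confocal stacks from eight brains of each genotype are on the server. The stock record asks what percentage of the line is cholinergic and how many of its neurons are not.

1. Record each count with its genotype, spread and sample size. Do not divide or subtract, because the intersection may label cells outside the counted parent.
2. Count the GABAergic and glutamatergic intersections under matched conditions, then sum all three. Exceeding the parent beyond counting error indicates overlap, outside cells or both. Agreement proves little, because missed cells can offset extras.
3. Detect ChAT transcripts in the parent genotype by in situ hybridisation. Calculate each brain's percentage and remainder among GFP-positive cells only, because these certainly belong to the pattern.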